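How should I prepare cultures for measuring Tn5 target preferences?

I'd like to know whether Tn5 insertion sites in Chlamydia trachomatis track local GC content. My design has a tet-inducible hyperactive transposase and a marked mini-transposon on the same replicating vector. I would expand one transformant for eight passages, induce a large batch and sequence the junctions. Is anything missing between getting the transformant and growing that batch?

Yes, you need to find out whether the construct can be carried for eight passages. Successful transformation doesn't establish that.

The warning comes from Himar1. In at least one C. trachomatis strain, transformants with hyperactive C9 and its transposon on a replicating plasmid disappear within about four to six selective passages, with no inducer added. Leaky expression causing early transposition is the likely reason. With the less active E137K enzyme, they survive and make insertions. Tn5 may behave differently, so test it as follows.

1. Recover a few independent transformants, plus a healthy empty-vector control.
2. Passage them side by side, uninduced, for your whole production schedule. Stopping after two passages could miss a gradual decline.
3. Select for the backbone marker. The transposon's marker can persist in the chromosome after the plasmid has gone.
4. Count inclusions at every passage, allowing for dilution.
5. If the lines expand like the control, split them and induce half. Sequence both halves at similar depth, and confirm that induction gives more distinct chromosomal insertions.
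6. If they dwindle while the control thrives, try a less active Tn5 enzyme under combined promoter and riboswitch control, and repeat from the start. That fix is only an analogy with Himar1, and the E137K substitution itself doesn't transfer to Tn5. Don't count on tighter regulation alone, since C9 transformants still die with a riboswitch.

If you merely wanted a library, I would suggest Himar1 E137K under the tet promoter and riboswitch A. Your question is about Tn5, however, so stay with it and report which variant you used. Grow the large batch with the most active version that keeps up with the control throughout and gains insertions on induction.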